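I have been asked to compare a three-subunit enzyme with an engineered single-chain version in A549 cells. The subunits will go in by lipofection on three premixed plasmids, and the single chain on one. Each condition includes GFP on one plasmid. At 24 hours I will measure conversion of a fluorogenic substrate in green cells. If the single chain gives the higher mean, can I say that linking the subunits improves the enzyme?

What bothers me is that one label has to guarantee more in one group than in the other. If it admits cells without the full machinery, they pull that group's average toward zero. I remember the heart fibroblast reporter that, probably by lagging behind its protein, puts many activated cells in the negative tube soon after injury. Sorting on colour there does not yield the populations people think it does.

My three-plasmid sample would include green cells missing a subunit. The natural enzyme would be shortchanged, and I could credit the linkers with an improvement they never made.

I couldn't make the claim, then. Thousands of copies enter a lipofected cell, but just half or so of expressing cells detectably express all three plasmids. That is unexplained, and a larger DNA dose won't repair it. I'll put a different reporter on each subunit plasmid, clear of the substrate's channel, and draw each gate from a control missing that plasmid. Since co-lipofection also roughly halves each reporter's intensity, I'll compare triple-positive cells with single-chain cells at matched expression levels.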